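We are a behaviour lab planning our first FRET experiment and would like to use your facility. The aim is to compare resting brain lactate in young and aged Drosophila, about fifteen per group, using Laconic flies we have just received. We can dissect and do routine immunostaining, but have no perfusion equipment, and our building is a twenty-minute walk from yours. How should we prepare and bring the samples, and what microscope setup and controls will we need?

Dissect and fix in your own lab, then bring slides cold and dark. Lactate changes within minutes of dissection, but relative Laconic differences can survive brief cold fixation, so you need no perfusion.

1. Cross UAS-Laconic to a driver such as nSyb-GAL4. Stagger crosses so that 5 and 30 day flies of one sex are ready together, with twenty per group to cover losses.
2. Immobilise briefly on ice and dissect singly in PBS, alternating ages. Transfer each brain promptly to ice-cold 4% paraformaldehyde for 30 to 45 minutes, keeping timings identical.
3. Rinse and mount in one medium, without antibodies. Image the same day, spreading both ages over three sessions.
4. Use a confocal with a 20x objective, exciting at 440 to 458 nm and collecting 470 to 500 nm (mTFP) and 525 to 560 nm (Venus). Keep settings constant and avoid saturation.
5. Calculate one background-subtracted mTFP/Venus ratio per brain for each region. Higher means more lactate.

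Bring sensor-free brains of both ages, since autofluorescence increases with age and may need spectral unmixing.

Fixation may shrink the response and is less certain outside the mushroom bodies, so book a practice session with young flies while the others age. Bathe fresh brains in 40 mM lactate or PBS alone, then fix. Lactate should raise the ratio.

If it does not, bring live flies in insulated food vials and let them settle for an hour. Image each brain on a poly-L-lysine dish in HL3 saline with a water objective, ten minutes after dissection. As a positive control, pipette in lactate to 10 mM, then sodium azide to 5 mM.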